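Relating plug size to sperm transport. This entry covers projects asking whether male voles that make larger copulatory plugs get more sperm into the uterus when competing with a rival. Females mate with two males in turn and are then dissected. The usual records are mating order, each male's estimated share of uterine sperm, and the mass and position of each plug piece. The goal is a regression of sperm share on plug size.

1. Enter both males' plug masses as missing for split or otherwise possibly mixed plugs. Even after a clean break, the cervical piece can include second-male material, so assigning by position distorts the regression's predictor.
2. Report how many cases this affects, and keep piece masses and totals, which remain valid measurements.
3. Take the predictor from a separate single mating after at least a week's rest, because that plug has one source.
4. Alternatively, use seminal vesicle mass, first checking that it predicts single-male plug mass in our animals, since it is only a proxy.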